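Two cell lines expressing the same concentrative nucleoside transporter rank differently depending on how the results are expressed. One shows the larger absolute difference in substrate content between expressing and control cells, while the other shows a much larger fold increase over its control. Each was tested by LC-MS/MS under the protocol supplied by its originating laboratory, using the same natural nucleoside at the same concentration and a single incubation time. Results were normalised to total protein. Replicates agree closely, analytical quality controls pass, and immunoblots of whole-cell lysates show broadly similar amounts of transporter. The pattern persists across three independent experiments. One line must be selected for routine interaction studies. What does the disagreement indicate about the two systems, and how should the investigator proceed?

The disagreement most likely reflects different backgrounds in the control cells. The absolute difference estimates transporter-dependent accumulation, whereas fold increase depends heavily on its denominator. For example, 300 versus 100 gives the larger difference, but 55 versus 5 gives the larger ratio. Neither establishes greater transport activity, because cell line and protocol are confounded.

Check first how each protocol blocks equilibrative transport. With unlabelled uridine, blocking both ENT1 and ENT2 with dipyridamole can enlarge the difference yet shrink the ratio, because controls rise proportionally more, possibly through trapping of their own nucleoside. Background could also differ through unblocked equilibrative uptake, endogenous pools and washing efficiency. A single time point may also capture a plateau or differing metabolism, and whole-cell blots do not measure surface transporter.

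The investigator should compare both lines and their controls under one protocol, using substrate well below Km and a time course from about 30 seconds to 10 minutes. Test no inhibitor, 50 nM nitrobenzylthioinosine (blocking ENT1) and 5 to 10 µM dipyridamole, each with its own no-substrate samples, since the best choice depends on the substrate and may differ between cells. A rise in those samples suggests endogenous retention, which isotope-labelled substrate avoids measuring. Sodium-free buffer separates concentrative from equilibrative uptake, while zero-time samples reveal carryover. If the rankings converge, the protocols were responsible. If not, labelled metabolites and surface biotinylation are the next checks.

The better line is the one with linear, sodium-dependent uptake, the best separation of uninhibited and fully inhibited wells (ideally Z′ above 0.5), and the expected reference inhibitor potency. That will probably be the high-fold line, provided its signal is comfortably above the quantification limit. The other is preferable if adding, changing or omitting the blocker removes its background.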